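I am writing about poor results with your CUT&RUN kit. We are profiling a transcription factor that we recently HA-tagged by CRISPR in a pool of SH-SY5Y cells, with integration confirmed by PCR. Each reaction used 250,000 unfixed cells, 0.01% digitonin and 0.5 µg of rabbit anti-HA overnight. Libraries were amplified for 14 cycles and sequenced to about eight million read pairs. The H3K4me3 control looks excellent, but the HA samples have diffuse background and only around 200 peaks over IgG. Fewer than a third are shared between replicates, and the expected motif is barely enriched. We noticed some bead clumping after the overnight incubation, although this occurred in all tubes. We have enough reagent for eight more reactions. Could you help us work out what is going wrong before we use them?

The most likely problem is that too few cells in your pool express the tagged factor. PCR can detect integration in a small minority, while every untagged cell adds background. Your excellent H3K4me3 result suggests that permeabilisation and the core reagents are working, and makes the shared clumping an unlikely cause.

Before using more reactions, stain the pool and parental cells for HA and count the positive nuclei, then confirm a full-length fusion by western blot. If only a minority are positive, enrich the pool or isolate clones first. If nothing is detectable, sequence the junctions to check the reading frame, and check whether the factor needs differentiation or stimulation to be expressed.

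If most cells show nuclear HA, the next suspect is the antibody, since success in blots does not guarantee success in CUT&RUN. Compare it with a second anti-HA validated for this method. The other possibility is sparse or transient binding, which can benefit from more cells and light fixation with 0.1% formaldehyde for one to two minutes, followed by a glycine quench. Reverse the crosslinks before purifying the DNA.

Once you have well-tagged cells, I would use four reactions at 500,000 cells each: your current antibody on unfixed cells, the second antibody on unfixed cells, the second antibody on fixed cells, and the second antibody on unfixed parental cells. Save the other four for two replicates of the best condition, a matched parental control and H3K4me3. Mix on a nutator to keep beads from drying on the tube walls.

Retain short fragments during library cleanup and try calling peaks on inserts under 120 bp, which you can also do now with your existing data. Fourteen cycles and eight million read pairs are reasonable, so deeper sequencing is unlikely to help. Judge the pilot by motif enrichment and signal at known targets. If every condition fails, try an antibody against the factor itself or crosslinked ChIP-seq.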